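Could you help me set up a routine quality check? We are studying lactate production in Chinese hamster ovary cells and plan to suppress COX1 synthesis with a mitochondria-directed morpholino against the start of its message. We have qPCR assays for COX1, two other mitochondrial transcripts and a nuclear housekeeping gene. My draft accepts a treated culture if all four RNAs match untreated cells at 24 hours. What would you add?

Drop the requirement for unchanged COX1 RNA, because it could reject successful cultures. In cultured human cells, such non-cleaving blockers can swiftly remove much of that transcript, an effect absent with internal-site morpholinos or isolated mitochondria. Accept cultures when labeling under emetine shows selectively reduced COX1 synthesis. Separately, track its RNA against both reference types, alongside an internal-site control. Reduced translation is the suspected cause, but labs report decreases, increases and no change with ribosome inhibitors, for unknown reasons. Establish the response in your hamster cells, and repeat for every new target.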